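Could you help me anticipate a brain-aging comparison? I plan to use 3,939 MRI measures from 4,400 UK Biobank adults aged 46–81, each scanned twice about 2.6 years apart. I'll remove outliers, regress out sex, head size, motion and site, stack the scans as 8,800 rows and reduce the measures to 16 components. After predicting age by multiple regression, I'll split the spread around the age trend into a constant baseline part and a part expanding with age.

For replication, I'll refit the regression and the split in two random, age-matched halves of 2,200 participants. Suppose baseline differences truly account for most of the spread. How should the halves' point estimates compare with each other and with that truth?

Your split responds to how the variance around the age trend changes between younger and older people. If nobody differed in aging rate, that variance would be about flat, and both halves would return an expanding part near zero. If baseline differences merely dominate, you should see mild widening.

Stacking two scans per person could look like a source of distortion, since the pairs are strongly correlated. But each scan is a valid observation at its own age, and everyone contributes equally, so the fit targets essentially the same coefficients and variances as it would with one scan each. The cost falls on naive standard errors, which could be too small by up to a factor of about 1.4. Splitting by participant keeps the pairs together, and 16 predictors leave little room for overfitting in 2,200 people.

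Other things can produce the same signals. Steady measurement noise and aging accumulated before 46 both count as baseline, while noise that grows with age, perhaps from residual motion, counts as expansion. Both halves would share these biases, so agreement alone cannot establish accuracy. To overturn a true baseline majority, though, age-dependent noise would have to rival the stable differences between people. That is unlikely for components pooling thousands of cleaned measures.

I would therefore expect the halves to agree well with each other and to recover baseline as the larger part, close to the truth and to a one-scan analysis. As a rough estimate, each half's baseline share would have a standard error of four percentage points, so a gap of five to ten points would be unremarkable. The small expanding part will vary more in relative terms and may reach zero in one half. Read baseline as the spread already present at your youngest age, including a little measurement noise.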